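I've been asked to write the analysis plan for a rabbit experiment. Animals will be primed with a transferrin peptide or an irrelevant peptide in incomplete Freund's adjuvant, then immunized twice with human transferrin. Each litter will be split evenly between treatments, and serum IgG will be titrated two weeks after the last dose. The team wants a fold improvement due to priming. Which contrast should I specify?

Family differences among outbred rabbits are the obvious worry, but splitting the litters keeps them from favouring either treatment.

What bothers me more is that our zero is defined by animals given a second substance that we merely assume does nothing. A ratio grows just as readily when its denominator shrinks as when its numerator rises, and no statistical test can separate the two from the ratio alone.

Our denominator is the titer of the irrelevant-peptide rabbits. If their priming dampens the response to transferrin, I'll overstate the improvement, and we might adopt an injection that achieves nothing.

In mice, an unrelated peptide can cut the later antibody response to about a third, despite having no homology and looking silent after priming. Diversion of immune resources is one unproven explanation. The evidence is slim, and for rabbits I have only a suspicion, but it takes an adjuvant-only group to settle it.

So I'll ask for that group before the animals are ordered, drawn from the same litters and given the same transferrin doses on the same days. I'll specify ANOVA on log10 titers, blocked by litter, with Tukey intervals for all three contrasts. The fold improvement will be 10 raised to the difference between the transferrin-peptide and adjuvant-only means. We'll call it enhancement only if the test group beats both others. If it sits with adjuvant alone while the irrelevant group falls below, we'll report suppression by the control, and if the intervals are wide, we'll report the question as unresolved.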